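Dear colleague,

Why would a real DNA break stay dark when an enzyme is tagging broken ends with fluorescent nucleotides? Probably because natural nucleotides in the mix get there faster. The dye works, but loses its place. Any component can look defective when a rival takes the sites it needs.

That brings me to your proposal.

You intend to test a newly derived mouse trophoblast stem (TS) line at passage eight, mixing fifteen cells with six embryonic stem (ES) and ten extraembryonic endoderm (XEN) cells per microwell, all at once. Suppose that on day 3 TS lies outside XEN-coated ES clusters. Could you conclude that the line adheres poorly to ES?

The ES surface is your broken end, TS your dye, and XEN the rival. Perfectly normal TS could give that picture, so you might condemn a good line.

XEN binds ES more strongly than TS does, and number alone can change the arrangement: about five XEN cells let TS attach, but about ten can close over ES first. Others have had mixed results, so test it. Run five and ten XEN cells with both the new line and a trusted one, keeping ES and TS numbers constant, and stain on days 1 and 3. Suspect the new line's adhesion if it still fails to contact ES at a dose where the trusted line succeeds.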